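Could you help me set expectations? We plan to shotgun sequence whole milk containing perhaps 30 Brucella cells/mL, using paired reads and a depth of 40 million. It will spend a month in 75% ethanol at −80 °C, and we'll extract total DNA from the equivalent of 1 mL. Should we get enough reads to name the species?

Your plan follows a damaging treatment with the method that asks least of the cells. That can sacrifice information needlessly, because a cell's contents may stay put after it dies. Tuberculosis bacteria loaded with viability dyes, for example, hold those signals through formaldehyde fixation.

For you, the contents that matter are bacterial genomes. If you treat them as exposed and extract everything, expect over 95% cow reads and a target that may vanish into background. You would probably miss the roughly 1,000 reads needed for the species.

Selective host lysis remains usable after this ethanol storage, although we don't know why. With HostZERO, expect a few tens of Brucella reads per million, putting your depth near the threshold. Pellet 4 mL at 16,000 × g, drain well, resuspend in 200 µL PBS, and deplete before bead beating. Run a kit blank, as an apparent rise in Pseudomonadaceae can be reagent DNA. The support is thin, so first compare depleted and undepleted portions of milk spiked before preservation, alongside unspiked milk, and set your depth from that yield.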